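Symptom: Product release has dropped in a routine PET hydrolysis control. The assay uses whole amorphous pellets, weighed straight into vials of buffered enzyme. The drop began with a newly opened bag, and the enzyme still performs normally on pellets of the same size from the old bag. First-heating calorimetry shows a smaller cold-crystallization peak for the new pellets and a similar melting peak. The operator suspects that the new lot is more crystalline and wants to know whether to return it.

Likely cause: The operator's reading is sound. With ground PET, poor digestion can come from milling that converts mobile amorphous material into a rigid form, a change that crystallinity misses and the glass-transition step height reveals. These pellets are used whole, so grinding damage is ruled out. Less crystallization during the scan, with the same melting afterward, means that more crystals were present at the start, and crystalline PET resists hydrolysis.

Confirmation: Cut three 5–10 mg slices from each lot, dry them at room temperature, and heat them once from 0 to 300 °C at 10 °C/min. Subtract the magnitude of the cold-crystallization enthalpy from the melting enthalpy, then divide by 140 J/g to obtain crystallinity. Compare the difference between lots with the spread among slices.

Remedy: If the new lot is clearly more crystalline, return it and request amorphous stock that matches the old bag. Ask whether it was dried hot, since heating well above the glass transition crystallizes PET. Keep running the control on the old pellets until the replacement arrives.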